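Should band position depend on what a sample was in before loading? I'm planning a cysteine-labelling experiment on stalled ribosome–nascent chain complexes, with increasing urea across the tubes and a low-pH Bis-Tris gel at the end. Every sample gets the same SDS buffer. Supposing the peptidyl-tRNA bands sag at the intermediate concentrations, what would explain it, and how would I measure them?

Best answer: It can, even in SDS. With SecM-stalled FLN5, peptidyl-tRNA runs faster after intermediate urea, and removing the tRNA abolishes the shift. What changes in the tRNA remains unknown.

Your complexes may do likewise. Once labelling is quenched, treat a portion from every urea concentration with RNase A and run it next to the untreated portion, which should sit higher. If only the untreated bands sag, attribute that to the tRNA rather than to cleaved or unfolded protein. Fixed-height boxes would miss signal, so draw them lane by lane and read folding from the labelled fraction.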